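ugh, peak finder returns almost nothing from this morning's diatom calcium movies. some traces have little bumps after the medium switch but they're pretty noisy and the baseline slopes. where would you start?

I'd start with the sloping baseline, since it can easily hide small peaks from a fixed threshold. Before changing settings, though, plot ten raw traces with the switch marked, alongside a cell-free background ROI, and watch the movies for the best few bumps. You need to know whether they're calcium, because a medium switch can also shift the focus or nudge the cells.

A real event should brighten the cytosol while the cell stays still and sharp. If the bump also appears in the background, suspect the medium or a changing liquid level. If it appears in a reference dye or chlorophyll channel, suspect movement. Register drifting movies and redraw the ROIs tightly, avoiding the chloroplasts where you can.

If the bumps survive that, subtract the background and estimate F0 with a rolling 10th to 20th percentile, using a window five to ten times longer than a bump. Calculate ΔF/F0 and smooth over about three frames. For a slow, sustained rise, fit the baseline to the pre-switch stretch instead, as a rolling window can erase the response. Then detect by prominence, starting at three to four times the pre-switch noise SD, with a minimum width of about three frames. Check whether your finder expects frames or seconds, and whether its threshold is still set for raw intensity.

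Run the same settings on the pre-switch data and any control movies. If you get similar event rates there, you're counting noise, and lowering the threshold won't help.

If little remains, the finder may be right, and the problem is weak signal or a weak stimulus. Next session, include a switch to identical medium and finish with a strong positive control, such as 50% seawater with calcium held constant for a marine species. A clear response there points to your test stimulus, while no response sends you back to indicator levels, illumination and cell health.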